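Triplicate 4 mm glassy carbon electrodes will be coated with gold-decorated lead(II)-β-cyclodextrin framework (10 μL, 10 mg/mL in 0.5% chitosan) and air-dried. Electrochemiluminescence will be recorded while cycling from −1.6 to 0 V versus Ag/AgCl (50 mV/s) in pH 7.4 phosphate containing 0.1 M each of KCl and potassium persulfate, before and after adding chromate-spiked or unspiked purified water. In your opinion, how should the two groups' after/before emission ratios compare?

The framework first dries into a chitosan film, then meets neutral buffer, in which chitosan swells but is largely insoluble. Each cycle takes 64 seconds. Towards the negative end, the coating accepts electrons while persulfate is reduced to sulfate radicals, and their reaction produces the emitting state, with gold assisting electron transfer.

The main concern is whether the coating is still the same emitter by the second reading. It experiences repeated bursts of radicals, some reduction and reoxidation of lead, and perhaps a little hydrogen evolution near −1.6 V. It also sits in phosphate during the addition. These could alter or loosen it, but a short run spends only a few minutes at strongly negative potentials, and the binder should retain most of the material. More importantly, the unspiked electrodes undergo the same scans, wait and dilution. Drift would lower both ratios, so it would not mimic a difference caused by chromate. It would hide that difference only if most of the emission disappeared or losses varied between electrodes by as much as the quenching, which seems unlikely with an appreciable spike.

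The added chromium remains Cr(VI), mainly chromate at pH 7.4, since neither purified water nor this oxidising electrolyte offers anything to reduce it before it reaches the electrode. There it can compete for electrons, deactivate the excited emitter and bind at lead sites. Any Cr(III) hydroxide or phosphate deposited by reduction would tend to block the surface. These routes all favour less light, so uncertainty about which dominates does not change the expected direction.

I would expect the chromate-spiked group to have the lower after/before ratio. The unspiked ratio should stay near one, or somewhat below it through dilution and drift, while the spiked ratio should fall further by an amount that depends on chromate concentration. With addition volumes, timing and scan counts matched, that gap can reasonably be attributed to quenching by chromate.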